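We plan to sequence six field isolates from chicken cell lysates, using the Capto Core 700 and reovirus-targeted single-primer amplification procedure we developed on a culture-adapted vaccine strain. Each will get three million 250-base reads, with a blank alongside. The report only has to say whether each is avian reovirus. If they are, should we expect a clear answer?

You are carrying expectations from a favourable sample to different ones, which often inflates them. StayGold fluorescent proteins, for instance, look less impressive in fish embryos than in purified form, for reasons unknown. Your vaccine's viral share will probably overstate things too: field isolates typically give 1–5%, and usually exceed 50% when host rRNA is depleted before reverse transcription.

That shortfall matters when every segment must be covered on a tight read budget. You only need an identification. With two-thirds of reads passing filters, 1% leaves 20,000 viral reads, and even 0.1% leaves 2,000. Either is ample to recognise the virus. Run your procedure unchanged, map the reads to avian reovirus references, compare with the blank as usual, and expect a clear answer.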